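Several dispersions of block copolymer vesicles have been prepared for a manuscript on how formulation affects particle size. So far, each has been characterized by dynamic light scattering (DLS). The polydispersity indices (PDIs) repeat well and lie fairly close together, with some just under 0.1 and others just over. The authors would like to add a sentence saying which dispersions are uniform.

**1. The key step is to fit each dispersion's radius spread from small-angle X-ray scattering. How is this done?**

Measure at about 1% w/w, reaching below q ≈ π/R, where R is the mid-membrane radius. Fit a vesicle model with separate Gaussian spreads in radius and membrane thickness, allowing for instrumental smearing. Order the samples by radius standard deviation divided by mean. As loose guides, 15% is reasonably tight and 30% is wide. Inspect every sample by transmission electron microscopy as well, since a convincing fit can hide small spheres.

**2. Why not just draw the line at a PDI of 0.1?**

Broad samples can pass that test while tighter ones fail it. The index depends on subtle curvature in a decay dominated by bright scatterers, so it can be repeatable and still misorder neighbouring samples. Likewise, √PDI may overstate or understate the width.

**3. What may the authors write in the meantime?**

They may list z-averages and PDIs, adding that neither uniformity nor the order has been demonstrated. If X-rays are unavailable, sizing several hundred vesicles per sample by cryogenic electron microscopy can supply the widths.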